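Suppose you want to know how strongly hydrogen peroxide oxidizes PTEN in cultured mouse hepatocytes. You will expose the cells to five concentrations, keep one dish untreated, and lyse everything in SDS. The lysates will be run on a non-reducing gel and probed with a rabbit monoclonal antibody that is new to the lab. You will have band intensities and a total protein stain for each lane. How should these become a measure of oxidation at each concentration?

One untested antibody is being asked to report two forms of a protein equally. In rat aortic smooth muscle cells given S-nitrosocysteine, at least one monoclonal detects oxidized PTEN poorly. Whether that happens with peroxide in hepatocytes is open, so derive a test.

Let f be the oxidized fraction, T the signal if all the PTEN were reduced, and e the relative efficiency of detecting the oxidized form. The reduced band is R = T(1 − f), and the oxidized band is O = Tef. The usual ratio is therefore

O/(O + R) = ef/(ef + 1 − f).

With partial oxidation, this equals f only if e = 1, and reads low if e is smaller. Meanwhile, O + R = T[1 − f(1 − e)], so poor detection makes the sum fall below T. Reducing the lysate supplies T.

1. Split every lysate, including the control, into no-reductant, DTT and ascorbate aliquots. Use 20 mM reductant for 30 minutes at 25°C with shaking. If you alkylate at lysis, remove the excess first. Without alkylation, you cannot show that the bond formed in the cell.
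2. Quench with non-reducing sample buffer containing 100 mM maleimide. Blot equal loads on one gel and view whole lanes.
3. Normalize to total protein, never to summed PTEN.
4. Check that DTT restores the control signal at every concentration. Otherwise, look for protein loss, irreversible oxidation or incomplete reduction.
5. Read the ascorbate lanes. Recovery with DTT alone points to a disulfide, provided your ascorbate treatment reduces a known S-nitrosothiol.

Now compare O + R in each no-reductant lane with its DTT partner. If they match throughout, keep the usual ratio. If the sum falls short and DTT restores the signal, report 1 − R(treated)/R(untreated), an uncalibrated index of oxidation that does not depend on e.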